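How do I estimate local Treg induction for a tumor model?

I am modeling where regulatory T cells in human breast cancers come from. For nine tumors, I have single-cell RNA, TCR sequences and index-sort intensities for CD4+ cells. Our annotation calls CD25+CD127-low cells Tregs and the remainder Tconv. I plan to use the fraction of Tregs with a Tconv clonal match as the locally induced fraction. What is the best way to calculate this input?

In breast tumors, CD25+CD127+ cells can resemble activated Tregs despite retaining CD127, and they can take part in much of the clone sharing with Tregs. Your annotation puts them in Tconv, so your input could largely measure sharing between two Treg-like populations. I would proceed as follows.

1. Split the cells into CD25-negative with any CD127 level, CD25+CD127-low, and CD25+CD127+. This is the most consequential change. Provisionally regard the third group as activated and Treg-like.

2. Test that label against both other groups in each tumor, because the supporting evidence is thin. Look for FOXP3, IL2RA, CTLA4, TIGIT and ENTPD1, the tumor Treg genes CCR8, LAYN, MAGEH1 and IL1R2, and the activation genes TNFRSF4, TNFRSF9 and TNFRSF18. These should distinguish them from Tconv, though not necessarily from Tregs. Expect detectable IL7R below Tconv levels. High CD40LG, TCF7 and ANXA1 without the Treg program favors conventional identity. Inspect individual cells, since averages cannot distinguish mixtures from intermediates.

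3. Inspect the CD25+CD127-low gate too. Cells with little FOXP3 and high CXCL13, PDCD1 and IFNG have uncertain regulatory identity.

4. Calculate all three pairwise Morisita–Horn similarities per patient as 2Σ(pᵢqᵢ)/(Σpᵢ² + Σqᵢ²), where pᵢ and qᵢ are clone i's frequencies in the two populations. List clones present in all three.

5. Sum the within-Treg frequencies of clones shared with CD25-negative cells, then do so separately for double-positive cells. Pool only as a sensitivity analysis. Keep the double-positive cells, since discarding them hides a possible intermediate.

6. Compare sharing with measured sort impurity. Contamination of 1–3% can explain a clone that dominates one population but is rare in another.

Even the corrected fractions measure only relatedness. Neither shared clones nor pseudotime establishes the direction of conversion, and expression does not prove suppression. Use the fractions to constrain alternative models without equating either with induction.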